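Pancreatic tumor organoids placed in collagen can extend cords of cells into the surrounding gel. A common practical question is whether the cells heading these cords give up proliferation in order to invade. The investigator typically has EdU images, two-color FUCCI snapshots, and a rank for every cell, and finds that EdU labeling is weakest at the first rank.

Leadership is a position whose occupant can change. When swapping favors cells in G2, a cell replicates among the followers and reaches the front in time to divide. Leaders may then divide most often despite their weak labeling. FUCCI can conceal the pattern because one color covers both rearward S cells and forward G2 cells.

The most useful measurement is the G2/S ratio at each rank. Identify S by EdU, and G2 by cytoplasmic cyclin B1 in cells lacking phospho-histone H3. Fixed positions and uniform phase lengths predict a constant ratio, so an increase near the tip points to drift.

To see whether the shift develops during G2, give parallel cultures EdU for 15 to 120 minutes and fix without a chase. Labeled G2 cells have recently left S, although late S cells can contaminate this group. Under drift, the youngest follow the S distribution, while older, unlabeled cells gather in front.

Estimate division from raw phospho-histone H3 fractions. Because the effect has not been seen consistently across laboratories, confirm it with live divisions per cell-hour, which also excludes prolonged mitosis at the tip.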